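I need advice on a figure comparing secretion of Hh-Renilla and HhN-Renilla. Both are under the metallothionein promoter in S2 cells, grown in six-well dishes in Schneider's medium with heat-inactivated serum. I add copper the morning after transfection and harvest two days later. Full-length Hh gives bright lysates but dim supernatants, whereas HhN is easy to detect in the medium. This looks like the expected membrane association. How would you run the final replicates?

Add cholesterol before collecting those replicates. Hedgehog uses it to cleave itself, and S2 cells depend entirely on outside sterols. Even with serum, your bright lysates may contain much unprocessed protein stuck in the endoplasmic reticulum, which would mimic retention by the anchor.

After transfection, feed both sets of cells complete medium containing water-dispersible cholesterol, starting with 4 µL of 250× stock per mL. Continue for five days, then induce for 36 hours with 100 µM copper sulfate in freshly supplemented medium. To keep your shorter schedule, start supplementing earlier.

First try 0, 0.5×, 1× and 2×, ideally with a carrier control. Probe lysates for the signalling domain and calculate f = 56 kDa signal/(56 kDa + 80 kDa signals). Take the smallest dose that brings f to a plateau in healthy cells.

A shortage should reveal itself through increased cleavage and secretion of full-length Hh, with no secretion gain for HhN. Show dose and f beside each medium/lysate ratio. Avoid calling the remaining gap anchor strength, because the two proteins also traffic differently.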